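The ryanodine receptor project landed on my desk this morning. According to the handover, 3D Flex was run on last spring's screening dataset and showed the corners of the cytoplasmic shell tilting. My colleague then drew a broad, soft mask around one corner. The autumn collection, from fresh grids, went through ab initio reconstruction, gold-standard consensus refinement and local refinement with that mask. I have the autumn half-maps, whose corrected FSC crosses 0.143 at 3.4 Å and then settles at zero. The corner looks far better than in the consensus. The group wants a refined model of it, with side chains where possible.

The deformation model belongs to the spring particles, and my half-maps belong to the autumn ones. All that passed between the two was a decision about where to put a broad mask.

That matters because a sharp map of a moving region would need another look if it had been reconstructed through 3D Flex. One learned model then acts on both halves and can leave them with correlated background noise. The masked FSC may look perfect while the unmasked one lifts at high frequency. Had I been facing that, I would have filtered the flexible map well short of the lift, used it just to place domains, and done the final refinement against a focused map.

Here no learned deformation was ever applied to the images, and a soft outline carries no fine detail over from spring. The corner improved for the familiar reason that the particles were aligned on it. I accept the reported resolution and will build normally.

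My first task is a local resolution estimate, so that I know how quickly quality falls toward the outer edge. After sharpening, I will place the domains from an existing receptor structure and walk through the chain, using bulky residues to confirm the register. I will model side chains where I can see them and omit loops that have no density.

Next come rounds of real-space refinement against this map and manual correction, with standard geometry and secondary-structure restraints. I will finish with Ramachandran, rotamer and clash checks and a model-map FSC, whose 0.5 crossing should lie reasonably near the half-map resolution.

For the write-up, I will supply the autumn half-maps, the mask and the routine curves, and mention that the screening analysis guided our choice of region.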